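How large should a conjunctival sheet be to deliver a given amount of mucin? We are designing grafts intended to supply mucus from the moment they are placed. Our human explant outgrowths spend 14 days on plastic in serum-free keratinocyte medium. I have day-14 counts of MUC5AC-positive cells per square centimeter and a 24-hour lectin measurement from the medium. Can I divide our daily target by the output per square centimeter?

Two weeks on plastic without serum is what catches my eye. Such outgrowths can lose detectable MUC5AC mRNA and nearly all full-size protein while still staining and secreting. Your daily output may therefore be a reserve running down, which a bigger sheet would not fix.

Before calculating area, save dispase-isolated epithelium from each new donor, then sample explant-free outgrowths after 7 and 14 days. Measure MUC5AC by RT-qPCR against several stable reference genes. At near-perfect efficiency, retention equals 2^−ΔΔCq, with that donor's fresh cells as calibrator. Blot the same time points for the MUC5AC smear at around 500 kDa and higher. Also track lysate and supernatant mucin per unit of cell protein, always collecting for 24 hours.

Do your division only if all four readouts are steady and enough transcript and large protein remain relative to fresh cells. You will need pilot donors to decide what is enough. Missing transcript with working controls disqualifies the sheet for your purpose. Even a pass gives only a provisional size, since these checks have not been shown to predict output after grafting.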